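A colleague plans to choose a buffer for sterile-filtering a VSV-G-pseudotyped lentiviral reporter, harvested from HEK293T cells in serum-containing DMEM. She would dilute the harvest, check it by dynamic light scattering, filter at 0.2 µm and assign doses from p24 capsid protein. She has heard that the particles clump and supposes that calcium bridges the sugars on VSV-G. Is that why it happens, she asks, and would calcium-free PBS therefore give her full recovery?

Calcium-free PBS will not rescue this plan. The vector clusters in that buffer from pH 4.5 to 7.4, as it does in DMEM, giving a peak near 400-500 nm. Filtering PBS-diluted harvest at 0.2 µm removes that peak and about half the p24.

Her explanation goes beyond what is known. Glycans contribute to the sticking, but whether they belong to VSV-G is unsettled. Calcium matters for a different peak, near 200 nm, which appears within hours when serum-containing medium turns alkaline.

The larger clusters persist when serum protein is scarce relative to virus. She should dilute the harvest tenfold in calcium-free PBS, bring fetal bovine serum to 10% v/v, keep the pH below 7.4 and filter promptly. Unfiltered readings with and without added serum will show the large peak disappearing, and signal above a matching blank should survive filtration.

Serum-diluted harvest transduces HEK293T cells severalfold less than harvest diluted without it, and p24 readings vary with diluent. She should therefore adopt the serum buffer, check recovery in that same diluent, and set doses by titrating the final filtrate.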